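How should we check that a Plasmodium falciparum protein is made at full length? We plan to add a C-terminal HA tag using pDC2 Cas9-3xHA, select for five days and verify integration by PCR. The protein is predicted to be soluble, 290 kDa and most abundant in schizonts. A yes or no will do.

**Best answer:** A blot identifies by size, which misleads when something else detectable lands in the same place. In polyploid plants, for instance, a related gene's PCR product can pass for the intact allele. Your Cas9 may well persist and give anti-HA bands near 168 and 95 kDa, the latter a presumed fragment that can imitate a similarly sized target.

But neither Cas9 nor its breakdown products can account for 290 kDa on a denaturing gel. Use an ordinary anti-HA Western of edited and parental schizonts, with a low-percentage gel, high-range markers and a transfer suited to large proteins. A band near 290 kDa in the edited line alone answers yes.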